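Staining for two identity proteins is meant to tell stem-cell workers how many usable pancreatic progenitors they have. Yet cultures rich in both can yield almost no insulin-making cells, possibly because the progenitors have been partly patterned towards intestine. A protocol change therefore has to be judged on its final yield.

In Hydra, cells swallow fluid through cups of actin. Gadolinium makes these cups much more numerous in intact animals, without detectably increasing dye-filled vesicles. The cups may stall, or the dye may fail to brighten. In both cases, a count of beginnings promises more than the count of finished products confirms.

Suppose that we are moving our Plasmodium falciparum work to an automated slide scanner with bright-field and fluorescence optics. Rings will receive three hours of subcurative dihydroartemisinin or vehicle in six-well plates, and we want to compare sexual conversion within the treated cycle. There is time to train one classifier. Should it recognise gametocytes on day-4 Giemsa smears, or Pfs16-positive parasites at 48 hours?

A Pfs16-positive parasite, like a marked progenitor or an open cup, still has steps to complete. After rings meet this drug, positivity can increase within the cycle although developing gametocytes do not detectably increase. The evidence is limited, but a scanner would reproduce any such excess faithfully and make it look like induction. Train on morphology, remembering that a drug can also delay true gametocytes.

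1. Pulse on day 0, wash, and add N-acetylglucosamine.
2. Count parasitaemia by hand in each arm on day 1, before rupture.
3. Scan on day 4, accepting only D-shaped or elongated forms, and verify a sample by eye.
4. Report gametocytaemia and percentage conversion, 100 × day-4 gametocytaemia / day-1 parasitaemia.
5. Smear both arms later to check for delay.
6. Record any rise in Pfs16 as unconfirmed unless morphology or an independent reporter agrees.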